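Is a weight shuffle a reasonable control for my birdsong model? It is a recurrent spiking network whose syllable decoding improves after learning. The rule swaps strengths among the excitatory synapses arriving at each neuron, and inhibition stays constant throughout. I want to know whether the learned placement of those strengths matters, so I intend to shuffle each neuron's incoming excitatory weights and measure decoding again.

Yes, go ahead. Shuffles mislead when learning shifts the excitation/inhibition balance and shuffling then leaves some cells under-inhibited. In that case you need an untrained random network set to the final balance. Your rule only swaps strengths within a neuron, so each cell's totals never change, and that extra control would add little.

Shuffle several times per seed, freeze learning, check firing statistics and refit the decoder each time. If held-out accuracy falls back toward its pretraining level with similar dynamics, that supports a role for learned placement.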